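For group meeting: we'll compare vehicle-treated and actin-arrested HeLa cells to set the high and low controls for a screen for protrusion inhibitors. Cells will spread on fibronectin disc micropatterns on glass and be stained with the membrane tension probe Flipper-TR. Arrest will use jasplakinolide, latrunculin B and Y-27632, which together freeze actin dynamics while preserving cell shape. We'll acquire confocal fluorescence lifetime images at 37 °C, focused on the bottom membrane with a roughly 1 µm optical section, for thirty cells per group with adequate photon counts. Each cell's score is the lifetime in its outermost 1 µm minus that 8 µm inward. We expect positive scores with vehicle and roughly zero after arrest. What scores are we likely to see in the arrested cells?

A zero score requires the edge and interior to have the same lifetime once actin dynamics stop. That depends both on the membrane's state and on which membrane contributes photons at each position.

Adequate counts and thirty cells per group limit random error, while subtraction within each cell removes any uniform lifetime shift caused by the drugs or temperature. The micropatterns standardise the outline. None of these removes a systematic difference between the two sampled regions.

At 8 µm inward, a spread HeLa cell is generally thicker than the optical section, so the signal should come mainly from the bottom membrane. In the outermost micrometre, the cell may be only a few hundred nanometres thick. A 1 µm section then includes both the bottom and top membranes, along with the curved rim. The score therefore compares a mixture of surfaces at the edge with mostly one surface inside.

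This would be harmless if the surfaces had equal lifetimes. However, Flipper-TR reports lipid packing, which depends on composition as well as tension, and an adherent membrane need not match a free one. If the top contributes half the edge photons and its lifetime is, for illustration, 0.2 ns longer, the score is about +0.1 ns with no gradient at all along the bottom membrane. Because the arrest preserves shape, it also preserves this mixing. Freezing actin turnover need not remove differences in packing associated with adhesion either.

The sign is less certain than the existence of an offset. A positive value is the more plausible expectation, since the interior samples adhesion-supported membrane while the edge includes free membrane that may be tauter or more tightly packed. The stated facts do not fix its size, and a shorter top lifetime would reverse it.

Arrested cells are therefore likely to retain a nonzero, probably positive score, which could approach the vehicle value even when protrusion has stopped completely. Before adopting them as the low control, acquire lifetime z-stacks in both groups, comparing top and bottom membranes where they are resolvable. Use this score for the screen only if the measured vehicle and arrested distributions separate, with the arrested value, rather than zero, as its floor.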